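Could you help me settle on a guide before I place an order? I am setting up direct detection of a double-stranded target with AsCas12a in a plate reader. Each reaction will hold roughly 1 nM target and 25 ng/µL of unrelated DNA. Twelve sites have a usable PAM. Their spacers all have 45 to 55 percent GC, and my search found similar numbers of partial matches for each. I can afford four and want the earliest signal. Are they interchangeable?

Probably not. Unrelated DNA stalls Cas12a at sites with a PAM and a matching seed, and guides with equally many of these decoys can be slowed by severalfold different amounts. Time spent at each decoy matters too.

Choose your four by the first eight PAM-adjacent bases of the guide, ignoring overall spacer GC. Calculate their purine, GC and uracil fractions. Favor about five or more purines, then low GC supplied mainly by adenine. Drop pyrimidine-rich seeds, particularly uracil-rich ones, which usually suffer most. Keep your match search as a secondary screen for abundant repeats.

When the guides arrive, run each in triplicate with and without your 25 ng/µL background. Subtract no-target controls and measure the time to half of the fluorescence plateau. Dividing the half-time with background by the half-time without gives the slowdown, r. Keep the guide with the shortest half-time in background, since the buffer winner can be overtaken.

The evidence for these preferences is modest and exceptions occur, so let your measurement make the final decision.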